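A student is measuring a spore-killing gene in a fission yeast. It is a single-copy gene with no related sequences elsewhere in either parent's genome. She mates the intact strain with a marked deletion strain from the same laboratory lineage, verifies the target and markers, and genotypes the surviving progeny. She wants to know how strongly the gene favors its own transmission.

1. Most people would first compare the intact allele's share of progeny with 50%. Is that right here?

Yes. She should use a binomial test and estimate killing as k = 2 − 1/T, where T is that share.

2. When would this mislead?

In families such as wtf, gene conversion during routine crosses can turn a paralog into an antidote that conceals drive. Close paralogs then need sequencing in both parents.

3. Does she need that extra work?

No. Her gene has no paralogs to convert, so she can proceed with her counts.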